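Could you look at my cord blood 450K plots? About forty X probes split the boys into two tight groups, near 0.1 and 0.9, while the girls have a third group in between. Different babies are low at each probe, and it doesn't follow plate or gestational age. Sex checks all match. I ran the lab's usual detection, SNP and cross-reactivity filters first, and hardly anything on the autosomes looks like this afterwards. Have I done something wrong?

You probably haven't done anything wrong. This is the classic pattern of genetic variants on X. Boys have one copy, so they read either low or high, while girls have two and can be heterozygous, giving the middle group. A variant that destroys a normally methylated CpG will do this, and different babies are low at each probe because they carry different alleles.

Since the autosomes are clean, my best bet is that your lab's SNP list doesn't cover X properly, perhaps because it was built from an older variant reference. The widely used Chen 2013 SNP list has no X or Y probes, although its cross-reactive companion covers both. Count the entries in your SNP list alone by chromosome, along with the probes it actually removed. If X is absent from the list, you have your answer. If it is listed but nothing was removed, look for a naming mismatch such as X, chrX or 23, or a loop over chromosomes 1 to 22.

Then look up the forty probes with minfi's getSnpInfo, choosing a recent dbSNP version through snpAnno and paying attention to variants at the CpG and the single base extension site. You can remove these with dropLociWithSnps on your genome-mapped object, using the same version, or use the Zhou lab's 450K mask, with a population-specific version if it suits your cohort. Apply it across the array, since rarer variants won't have made such obvious clusters. Then recount, expecting roughly 150 to 180 X probes flagged for SNPs at minor allele frequencies above 1%, fewer than the array-wide rate would suggest.

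If some probes remain, check their positions in gnomAD or dbSNP, remembering that the usual 450K annotation is hg19. They may reflect indels, variants missing from the annotation, or nearby variants that really do control methylation. Genotypes would help confirm this if you have them, and minfi's gaphunter run on the boys alone will find similar probes.

Flag or exclude these sites, analyze the rest of X separately by sex, and keep all the babies. If the shared filter does skip X, tell whoever maintains it.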